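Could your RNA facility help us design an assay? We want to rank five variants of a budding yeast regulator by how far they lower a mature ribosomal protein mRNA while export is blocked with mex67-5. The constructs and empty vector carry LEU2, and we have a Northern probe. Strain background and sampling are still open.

Your reference culture will itself be severely perturbed, and a reference that shares the treatment's effect conceals it. Splicing researchers meet this when a "neutral" insert carries a suppressing motif, making real suppressors seem inert. Here, the block could lower the mRNA so far that all five variants tie.

The nuclear exosome can degrade unexported transcripts, so we suggest mex67-5 rrp6Δ, which lacks one of its nucleases. Other labs report mixed results, so include both single mutants and wild type, and check that the deletion raises your target during arrest. Grow at 25°C, shift to 37°C, and sample empty vector at 15, 30, 60 and 120 minutes. Rank the variants at the first time when pre-existing mRNA has mostly decayed and the spliced control signal is still plentiful.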